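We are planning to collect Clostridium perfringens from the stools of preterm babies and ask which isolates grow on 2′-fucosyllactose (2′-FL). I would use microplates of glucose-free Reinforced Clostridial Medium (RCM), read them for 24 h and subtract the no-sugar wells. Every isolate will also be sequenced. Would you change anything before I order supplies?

Yes, order ingredients for yeast-Casitone (YC) medium, meaning YCFA lacking its fatty acids and standard sugars. C. perfringens that seems unable to use 2′-FL in RCM does consume it in YC, and subtracting control wells cannot recover growth that never occurred.

Give each apparent negative 48 h in YC with and without 1% 2′-FL, beside uninoculated wells and a reliable user. Then check the spent broth by thin-layer chromatography against 2′-FL, lactose and fucose. Call an isolate positive in YC when the sugar drops and growth or acid production beats its control. If the reliable user consumed the sugar, report the rest as "use not detected" under your conditions, flagging any that simply release lactose and fucose.

Use the sequences to decide who deserves another attempt. A GH95 fucosidase helps only if it can reach the sugar, so search for both a secretion signal and a fucosyllactose transporter with its binding protein. Budget YC for all your RCM negatives, and further media for those with an intact gene and either feature.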